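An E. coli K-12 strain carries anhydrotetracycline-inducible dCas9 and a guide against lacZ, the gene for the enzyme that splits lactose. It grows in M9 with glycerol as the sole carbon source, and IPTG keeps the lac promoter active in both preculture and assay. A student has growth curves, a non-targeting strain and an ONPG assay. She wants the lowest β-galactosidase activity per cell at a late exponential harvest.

Inducing at inoculation can weaken a knockdown phenotype when the target is needed to use the only carbon source, possibly because weakly repressed cells outgrow the others. These cells live on glycerol, which requires no LacZ. Weak repression gives them no better access to food, so ordinary dilution governs the choice.

Let E be enzyme per unit biomass, s its synthesis rate, µ the growth rate and k the degradation constant. Before repression, dE/dt = s − (µ + k)E, giving a steady level E₀ = s/(µ + k).

If dCas9 cuts synthesis to a fraction f, then after time t:

E/E₀ = f + (1 − f)exp[−(µ + k)t].

LacZ is stable, so k is approximately zero. After n doublings under repression:

E/E₀ = f + (1 − f)/2ⁿ.

Every additional doubling halves the removable enzyme. Three leave one eighth of it, and five leave about 3%. Postponing induction only reduces n, so she should induce at inoculation as usual.

1. Grow an exponential preculture in the glycerol medium with IPTG but no anhydrotetracycline.
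2. Choose the starting density from n = log2(harvest OD / starting OD). Going from 0.01 to 0.64 allows six doublings, with slightly fewer under full repression because dCas9 must first accumulate.
3. Inoculate medium already containing IPTG and the usual anhydrotetracycline dose. Set up an induced non-targeting culture and a targeting culture without anhydrotetracycline alongside it.
4. Follow ln(blank-corrected OD) against time to check that growth rates are similar, and harvest all cultures at the same density.
5. Permeabilize the cells, measure the initial rate of ONPG hydrolysis and divide by OD and sample volume.
6. Divide that activity by the non-targeting value to obtain the fraction remaining. The culture without anhydrotetracycline reveals any leaky repression.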